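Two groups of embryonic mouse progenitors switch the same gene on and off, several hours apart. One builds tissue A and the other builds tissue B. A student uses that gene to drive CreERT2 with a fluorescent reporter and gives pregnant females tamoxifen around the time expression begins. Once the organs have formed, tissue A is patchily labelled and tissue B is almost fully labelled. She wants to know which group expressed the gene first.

Give the same dose progressively later to separate litters, and find which tissue loses label first.

**1. How does that reveal the order?**

Cells that have already lost the driver and its Cre escape a later dose. Divide labelled area by total area for each formed tissue, and compare within each embryo. If A loses label while B keeps it, A's progenitors came first.

**2. Why doesn't B's heavy labelling show that it came first?**

Tamoxifen acts for at least a day, so both groups were exposed. If the driver strengthens with time, the later group can label several times more completely despite falling drug. The link between Cre level and efficiency is only correlative. She can check for a rise by staining both stages together for the oestrogen receptor domain and measuring nuclear intensity under identical imaging.

**3. How could she label only the earlier group?**

She should use a driver that the later group lacks. Dosing a day before expression pairs leftover drug with weak Cre, so she should expect sparse label with no assurance of selectivity.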